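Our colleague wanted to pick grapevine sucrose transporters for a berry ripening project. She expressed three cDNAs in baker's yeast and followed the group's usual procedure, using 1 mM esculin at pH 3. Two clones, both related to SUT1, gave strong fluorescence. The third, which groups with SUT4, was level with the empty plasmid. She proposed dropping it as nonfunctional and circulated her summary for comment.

The third clone has not had a fair test. SUT4 proteins generally have low substrate affinity, so 1 mM esculin may leave so few carriers occupied that their uptake is entirely hidden. The positive clones only show that the procedure suits those two proteins.

The most important change is to raise esculin to 8 mM. She should also move to 25 mM citrate at pH 5, because acidity that favours SUT1 may weaken SUT4. After shaking the cells for an hour at 30 °C, she should wash twice and compare fluorescence per OD600 with identically treated empty-plasmid cells. Parallel incubations should contain 20 mM sucrose, glucose or sorbitol. A distinctly larger drop with sucrose supports specific transport, even if much of the signal remains.

These conditions come from limited work on potato, and reports from other groups disagree. She should check them for grapevine across 1, 2, 4 and 8 mM, with matched controls. A clone that stays negative still needs a radiolabelled sucrose assay, since extra esculin cannot help a protein that rejects it.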